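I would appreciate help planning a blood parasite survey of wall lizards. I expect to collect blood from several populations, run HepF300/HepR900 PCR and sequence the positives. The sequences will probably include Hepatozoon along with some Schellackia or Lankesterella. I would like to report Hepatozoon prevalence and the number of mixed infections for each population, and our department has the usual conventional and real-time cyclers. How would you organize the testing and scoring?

Treat every Schellackia or Lankesterella sequence as "eimeriorinid present, Hepatozoon undetermined", and put that extract through melt-curve qPCR. A spotless trace of either can come from a lizard that also harbors Hepatozoon, so taking it as a single infection risks understating both your figures. The evidence amounts to a few Podarcis co-infections, and your retests will help show how common it is in your populations.

Because you want prevalence, extend the qPCR to every animal. In Podarcis, your planned PCR overlooks roughly a quarter of the Hepatozoon infections that qPCR picks up.

Use JM4_F/JM5_R, with 2 µl of 10 ng/µl blood DNA in 20 µl and a cutoff at cycle 35. Each run needs a blank and a Hepatozoon standard, which will locate the peak near 81°C. Sequence to verify any extra peak about 1–2.5°C above it.

Count an eimeriorinid carrier as co-infected when you get the Hepatozoon peak or sequence. With neither, and sound controls, write "not detected". For each population of N lizards, with P positive and U still unresolved, give detected prevalence as P/N to (P+U)/N.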